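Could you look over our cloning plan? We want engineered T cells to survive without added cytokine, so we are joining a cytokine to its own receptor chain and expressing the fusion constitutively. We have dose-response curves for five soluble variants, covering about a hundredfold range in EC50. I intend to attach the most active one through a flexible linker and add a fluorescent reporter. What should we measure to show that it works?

Build the weak, selective variants too, because your curves could rank the fusions backwards. A feeble ligand can sustain signaling once tethered, while a potent one can leave cells nearly starved. High local concentration favors binding but does not tell you how long the receptor stays available. Tight binding might cause early degradation, although that is untested.

Pair every ligand with several linkers spanning the modeled distance between termini, both glycine-serine and receptor-derived. Linker preference can change with the ligand.

Withdraw cytokine and include starved and fed controls. Assuming your receptor signals through STAT5, measure its phosphorylation 15–18 hours after transduction and around day three. Check untransduced neighbors for unwanted activation.

Choose on lasting function: divide the reporter-positive fraction on withdrawal day five by that on day one, then confirm enrichment with Bcl-2 and dye dilution. If a construct is silent, compare surface and total fusion protein before raising affinity. Confirm that the winner still responds to native cytokines, and confine it to your intended lineage.

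Evidence for reversal is limited to one mouse receptor system, so let your screen decide.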